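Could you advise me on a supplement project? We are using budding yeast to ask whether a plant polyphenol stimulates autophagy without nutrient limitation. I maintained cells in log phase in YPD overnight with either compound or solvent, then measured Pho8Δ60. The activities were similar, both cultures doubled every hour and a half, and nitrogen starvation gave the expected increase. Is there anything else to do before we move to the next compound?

Comparing treated and solvent cultures in log phase is standard, but it can miss modest induction because growth keeps diluting the activated enzyme. Your cells retain only about two hours of delivery. Equal doubling times do not restore the lost difference, and your starved control looks good partly because it stops dividing.

Repeat the comparison under arrest, using three cultures per condition and synthetic medium if possible. Sample at OD600 0.3, then add fresh hydroxyurea to 200 mM while keeping compound or solvent present. Carry dividing and starved portions alongside. Follow OD, and measure protein-normalized activity after four and eight hours. Avoid rapamycin, which would induce autophagy on its own.

Look for a progressive rise with the polyphenol against a flat solvent control. If hydroxyurea alone raises activity, stress confounds the result. Blot for Sch9 Thr737 phosphorylation to check that TORC1 stays on.

I am extrapolating from one hyperactive Atg13 allele, so confirm any positive by finding autophagic bodies in compound-treated pep4Δ cells without hydroxyurea. A negative under arrest gives you better grounds for moving on.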